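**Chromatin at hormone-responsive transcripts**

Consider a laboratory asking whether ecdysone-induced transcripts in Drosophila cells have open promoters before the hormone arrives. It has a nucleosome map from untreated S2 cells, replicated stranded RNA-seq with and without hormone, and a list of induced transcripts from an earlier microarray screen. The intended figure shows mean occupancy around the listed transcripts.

A list of induced transcripts records how they behaved in someone else's experiment. Some may be constitutively expressed in the cells at hand, and their open promoters could make the whole class appear prepared for induction. Unless the list comes from comparable, sensitive data, induction must therefore be verified first.

Normalise coverage per ten million mapped reads, average replicates, and form (treated + 1)/(untreated + 1) along each transcript. Accept sustained increases of about twofold or more, checking that nearby thresholds give the same conclusion. Among the remainder, distinguish well-measured nonresponders from transcripts too faint to judge.

The decisive step is to plot accepted entries, remaining entries and the entire list separately. Use unscaled 500 bp windows around independently checked starts and ends, with ordinary coding and stable noncoding transcripts for reference. Only the accepted group should characterise the class. Openness concentrated in the remainder cannot be attributed to inducible transcripts, while openness that persists calls for checks of neighbouring genes and nuclease bias. Neither outcome establishes a mechanism of induction.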